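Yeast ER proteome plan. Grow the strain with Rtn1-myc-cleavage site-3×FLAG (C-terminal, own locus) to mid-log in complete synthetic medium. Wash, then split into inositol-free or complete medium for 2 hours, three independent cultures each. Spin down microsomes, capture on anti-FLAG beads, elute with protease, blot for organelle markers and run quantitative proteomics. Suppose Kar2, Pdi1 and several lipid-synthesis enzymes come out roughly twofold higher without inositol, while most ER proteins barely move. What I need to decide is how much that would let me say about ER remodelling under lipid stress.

Rtn1 favours tubules and sheet edges, so consider whether starvation just changes which part of the ER gets captured. That should shift whole groups of sheet and tubule proteins against each other. Here most ER proteins stay put, and both arms share the tag, wash and capture. A general change in yield or luminal retention also would not explain a selective rise in both chaperones and lipid enzymes.

The pattern fits the biology. Inositol withdrawal activates Ire1 and Hac1, inducing Kar2 and Pdi1, and relieves Opi1 repression of phospholipid-synthesis genes. Two hours is roughly one doubling, enough for about twofold accumulation.

Normalize to the bulk of ER proteins, confirm comparable marker blots, and report fold changes with multiple-testing correction across the three cultures. The values describe abundance relative to other ER protein, so they do not measure ER size.

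Provided the replicates agree, I can say that two hours without inositol selectively remodels the ER proteome, enriching folding and lipid-synthesis machinery about twofold against a largely stable background, consistent with the unfolded protein response and Opi1 derepression.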